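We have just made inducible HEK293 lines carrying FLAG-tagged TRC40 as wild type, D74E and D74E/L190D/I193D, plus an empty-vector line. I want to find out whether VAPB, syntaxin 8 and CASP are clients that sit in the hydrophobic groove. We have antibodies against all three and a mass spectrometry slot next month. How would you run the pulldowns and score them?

Make a D74E/L190K/I193K line first. Your aspartate mutant still binds some anchors, so treating it as background can discard real clients.

Read the transmembrane segments beforehand. Mean Kyte–Doolittle hydropathy around 2.05 or higher favors trapping, though imperfectly. A central histidine, which CASP shares with golgin-84 and giantin, predicts retention or enrichment with aspartates. Backup targeting does not predict this, as Sec61β has alternatives and is still lost.

Immunoprecipitate all five lines from ultracentrifuged cytosol without detergent or crosslinker. Divide each client by its bait, express that relative to D74E, and confirm changes in either direction by blotting.

Read the two mutants together. Loss with aspartates supports ordinary groove binding. Loss only with lysines suggests charge-sensitive groove binding. Retention with both, which you should expect for CASP, suggests another mode, possibly chaperoning.

Check for cytosolic trapping by immunofluorescence with digitonin washout, and assess pathway dependence separately by depleting TRC40 and WRB together. Evidence for the histidine's role is limited to a few golgins, so mutate it before claiming a mechanism.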